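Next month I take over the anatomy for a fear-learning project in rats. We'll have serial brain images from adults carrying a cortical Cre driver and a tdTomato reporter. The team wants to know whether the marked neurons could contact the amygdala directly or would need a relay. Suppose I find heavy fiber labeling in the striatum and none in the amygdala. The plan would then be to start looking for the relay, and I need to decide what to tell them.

Looking for a relay assumes that the direct route is missing, and my only evidence would be a blank region. It is tempting to treat the striatum as my positive control. But in a mouse cortical Cre line, a reporter can fill one pathway and show nothing in another that a virus reveals. I don't know whether our rats behave that way, so I should check before we build on an absence.

First, I'll use rats carrying both driver and reporter, so I can compare labels in the same cells. I'll slowly inject AAV2-CAG-Flex-ArchT-GFP into one hemisphere and leave the pipette for five minutes. The starting volume for adult mice is 200 nL, from which I'll choose a volume for rats, along with a titer. A Cre-negative littermate will receive exactly the same injection.

Second, I'll spread the sites over several cortical areas containing marked cells, with some large, strongly expressing injections. One small deposit could miss the neurons that matter. For every brain I'll record which areas and layers were reached.

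Third, I'll wait three to four weeks, perfuse with 4% formaldehyde and postfix for 24 hours. Two-photon tomography at 910 nm, with 1 μm pixels and a plane every 50 μm, will be my starting point for imaging.

Fourth, I'll search the amygdala itself as well as the routes into it. I could see terminal branches without ever catching the parent axon along the way.

Fifth, I'll make sure that any green axons belong to our population. The GFP cell bodies must be tdTomato-positive, and the littermate must be blank. If either condition fails, I'll try less virus and repeat the checks.

If specific fibers reach the amygdala, I'll tell the team to test the direct route. If none appear, I'll report "not detected," list the areas and injection sizes, and move on to candidate relays.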